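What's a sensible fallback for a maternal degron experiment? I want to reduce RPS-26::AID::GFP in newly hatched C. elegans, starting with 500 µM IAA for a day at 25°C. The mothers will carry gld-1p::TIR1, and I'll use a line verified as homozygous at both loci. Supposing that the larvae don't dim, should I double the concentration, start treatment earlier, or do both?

Best answer: A segregating transgene would be many people's first guess, but homozygosity rules that out.

All your options supply more inducer to the same machinery. That helps when inducer is limiting, but when machinery in one tissue must produce a deficit in its distant descendants, the limit can lie elsewhere.

Your machinery is TIR1 in, mostly, the distal germline. Even doing both, with mothers on 1 mM from their own hatching, leaves RPS-26 unchanged in their offspring. Why remains unsettled. Escalating would cost you more generations and could persuade you that a usable tag is faulty.

Make your next move a cross, and leave dose tuning until afterwards. Replace the driver with sun-1p::TIR1, active in the germline and early embryo, and restore homozygosity. Then use just 250 µM for 24 hours from L4. Quantify fluorescence per area at hatching, since a fall of about 12% is easy to overlook by eye. It still slows growth, so measure at 2.5-6 hours, before the larvae recover during L1.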